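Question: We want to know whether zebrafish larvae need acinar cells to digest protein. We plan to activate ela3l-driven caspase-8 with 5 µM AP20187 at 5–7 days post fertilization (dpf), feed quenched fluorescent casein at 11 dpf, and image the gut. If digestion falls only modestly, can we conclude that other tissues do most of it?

Best answer: You are counting on one pulse to reach every cell in a growing organ. Any cells that a treatment misses keep working and shrink its apparent effect. In electroporated mast cell cultures, for instance, cells without the plasmid still secrete, diluting the introduced gene's effect.

Your larvae will keep roughly 6% of their acinar tissue, probably because immature cells express the caspase only after washout. That remnant regrows early, so you could credit its enzymes to other tissues.

Acinar tissue proliferates rapidly until about 7 dpf, however strong ela3l expression looks. Treat at 7–9 dpf, which gives virtually complete loss and delays recovery, apparently leaving it to ela3l-negative progenitors. Feed the casein two to four days after washout, and confirm loss in siblings by nuclear counts and trypsin qPCR.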